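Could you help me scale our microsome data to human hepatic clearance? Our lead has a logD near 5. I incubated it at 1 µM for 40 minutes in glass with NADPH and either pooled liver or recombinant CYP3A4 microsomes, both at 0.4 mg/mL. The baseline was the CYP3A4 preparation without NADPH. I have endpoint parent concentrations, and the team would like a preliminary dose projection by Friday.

These data cannot support even a preliminary clearance or dose. Background loss of such a lipophilic compound can differ by tens of percentage points between preparations, despite glass and equal protein, so your CYP3A4 baseline could generate the entire apparent liver turnover. Tell the team the parent recovery, and that the fraction metabolized is undetermined.

Run a liver time course from zero, with and without NADPH. Calculate percent depletion as 100 × (parent without NADPH − parent with NADPH) / starting parent. Scale the initial rate only if depletion clearly exceeds background loss and scatter. Otherwise, quantify metabolite formation.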